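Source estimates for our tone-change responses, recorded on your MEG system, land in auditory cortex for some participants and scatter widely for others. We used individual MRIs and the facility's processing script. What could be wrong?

My best bet is poor coregistration between the MEG and MRI in the scattered participants, since that varies by person even with an identical script. Plot their digitised head points and sensors against the MRI scalp. Points should mostly lie within 2 to 3 mm of it. If not, confirm it's the right MRI, check that ear landmarks were defined consistently, remove stray points and refit.

The quickest way to separate the causes is to localise each person's M100 to the standards. If clean bilateral field patterns land in the wrong place, suspect geometry. Besides coregistration, check the head position coils and movement. For shifts above about 5 mm, use movement compensation if position was tracked continuously, or compute a forward model per run.

If the M100 lands correctly but the change response scatters, the difference wave is probably too weak. Look for at least 100 clean deviants, remove bad channels and eye and cardiac artifacts, and localise a 40 ms window around the sensor peak.

If alignment and sensor responses both look good, inspect the whitened data. The noise covariance needs regularisation and the correct rank after SSS or ICA. Also check whether the script uses a beamformer, which can cancel correlated activity in the two auditory cortices. If so, try dSPM.

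For persistently weak responses, fit bilateral M100 dipoles or use anatomical auditory regions, extracting time courses the same way for everyone.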